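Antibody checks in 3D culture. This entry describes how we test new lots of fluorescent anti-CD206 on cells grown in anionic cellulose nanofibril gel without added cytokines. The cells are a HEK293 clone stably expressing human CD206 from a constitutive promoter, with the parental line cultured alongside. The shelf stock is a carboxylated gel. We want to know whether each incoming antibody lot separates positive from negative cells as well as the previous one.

Use the carboxylated stock as supplied. Phosphorylated fibrils are preferable when the gel itself must prompt primary monocytes to make CD206. This clone makes the receptor from a constitutive transgene, so there is no differentiation step for the surface group to drive.

1. Embed both lines following the supplier's directions, using the same density and gel lot so that handling is comparable.
2. Culture them for the usual period, keeping aggregates small because large ones are difficult to dissociate.
3. Release the cells with cellulase as directed, then disperse, wash and strain them. Avoid harsh proteases, which can remove surface epitopes.
4. Divide each suspension between the old and new antibodies at matching dilutions, so that both lots see identical cells. Include a viability dye, since dead cells bind antibody nonspecifically.
5. Acquire all tubes with the same settings, gate on live single cells, and use the parental line to define background.
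6. Compare positive fractions and staining indices, and accept the new lot if both fall within the laboratory's established limits.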